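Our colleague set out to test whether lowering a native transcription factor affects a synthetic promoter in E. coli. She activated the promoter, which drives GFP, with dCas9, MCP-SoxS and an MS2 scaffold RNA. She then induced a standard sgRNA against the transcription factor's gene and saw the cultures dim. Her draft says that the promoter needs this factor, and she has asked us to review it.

The dimming does not yet support her conclusion. An ordinary sgRNA seems to claim dCas9 more readily than an MS2 scaffold RNA does, so almost any spacer might have weakened activation. She should induce an sgRNA with no binding site and see whether GFP falls then too. That control matters because findings are not uniform across labs, and the proposed difference in binding has not been measured.

The main repair is to remake the knockdown guide with exactly the scaffold her activator uses. Its target should lie downstream of the factor's promoter, where bringing in SoxS does not prevent repression. Trimming the spacer or adding dCas9 is likely to be only a partial remedy, and excess dCas9 is toxic.

With enough MCP-SoxS for two guides and moderate expression of each, she should compare uninduced, singly induced and doubly induced cultures, confirming the knockdown by RT-qPCR. She also needs a targetless guide on the new scaffold. Her claim becomes credible if that guide spares GFP while the targeting one still lowers it.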